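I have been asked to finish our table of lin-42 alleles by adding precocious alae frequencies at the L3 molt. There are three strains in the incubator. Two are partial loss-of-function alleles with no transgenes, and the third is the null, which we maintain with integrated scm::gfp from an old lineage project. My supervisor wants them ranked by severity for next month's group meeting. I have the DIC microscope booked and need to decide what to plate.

I cannot rank these stocks as they stand. Only the null carries scm::gfp, and that array can wipe out nearly all its early alae. My strongest allele could come out looking the weakest, even with a normal 16 seam cells per side.

So I need an unmarked null, from the freezer or by outcrossing. The ranking will use three reporter-free strains. I will score the marked null beside them, because the interference has been shown for only one allele and I should check ours.

All eggs go onto roomy, well-seeded plates so that starvation cannot mask anything. I want about 100 scored animals each, which puts a frequency near half within ten percentage points. Roughly three in four nulls arrest early, so I will plate about 500 of each null strain. I will also watch individuals molt to verify vulval invagination as my staging cue.

My sheet needs absent, partial and complete columns, since alleles can tie on overall penetrance yet differ in completeness. I will run Fisher's exact test on both any alae and complete alae.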